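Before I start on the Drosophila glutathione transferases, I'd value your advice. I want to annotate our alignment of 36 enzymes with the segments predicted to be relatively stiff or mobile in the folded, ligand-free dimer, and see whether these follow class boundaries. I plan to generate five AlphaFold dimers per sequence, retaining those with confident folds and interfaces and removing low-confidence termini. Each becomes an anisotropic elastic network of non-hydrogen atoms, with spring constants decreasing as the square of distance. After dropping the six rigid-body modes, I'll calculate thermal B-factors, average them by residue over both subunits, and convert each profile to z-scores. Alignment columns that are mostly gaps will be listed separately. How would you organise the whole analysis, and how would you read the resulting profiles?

I'd read high z-scores as relatively mobile and low ones as stiff within each enzyme, without comparing absolute amplitudes. Could springs that ignore chemistry and anharmonic motion scramble that pattern? They would if you needed unfolding or large rearrangements, but fluctuations around a folded dimer depend mainly on packing, which your network captures. All 36 also get identical treatment.

So I'd average the retained models, map profiles onto the alignment, keep gap-rich columns separate, and cluster by profile correlation before adding class labels. Expect stiff core helices and more mobile exposed loops. Segments that differ consistently between classes, beyond the scatter among models, stand as predicted class-specific flexibility.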